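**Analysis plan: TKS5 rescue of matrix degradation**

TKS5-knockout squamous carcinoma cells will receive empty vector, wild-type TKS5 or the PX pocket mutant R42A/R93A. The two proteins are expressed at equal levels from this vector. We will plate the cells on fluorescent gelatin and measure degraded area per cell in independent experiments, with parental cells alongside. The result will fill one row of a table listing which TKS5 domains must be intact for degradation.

Use the double mutant as planned and analyse the experiment as an ordinary rescue.

This construct misleads when its failure is attributed specifically to lipids, because it removes two separable activities. R42A ends lipid-strip binding while sparing MT1-MMP association and most endosomal recruitment in cells overexpressing that protease. R93A spares most strip binding while ending association and recruitment. Whether the same division applies at invadopodia is open. A claim about lipids would therefore call for single mutants compared for binding, association and localisation, backed by acute lipid depletion and partner disruption.

Our table asks only whether the domain must be intact. A failed rescue gives the same answer whichever activity is responsible, and equal expression excludes a simple shortage of protein. The analysis will proceed as follows.

1. We will document expression by immunoblot in each experiment, as for any rescue.
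2. We will keep plating density, incubation time and imaging settings the same across groups, and choose fields without viewing the gelatin channel.
3. An analyst unaware of group identity will apply one thresholding rule and divide degraded area by cell number.
4. We will confirm that wild type restores degradation above empty vector, with parental cells as the reference.
5. For each experiment, we will calculate fractional rescue as (mutant − vector) / (wild type − vector). We will report its mean and confidence interval, treating independent experiments as the replicates.

If wild type rescues and the mutant stays near empty vector, the row will read that degradation requires an intact PX domain. Intermediate rescue will be entered as a partial requirement, and full rescue as showing that these two residues are dispensable in this assay. None of those entries depends on knowing which interaction was lost, so we will go ahead with the three existing constructs.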